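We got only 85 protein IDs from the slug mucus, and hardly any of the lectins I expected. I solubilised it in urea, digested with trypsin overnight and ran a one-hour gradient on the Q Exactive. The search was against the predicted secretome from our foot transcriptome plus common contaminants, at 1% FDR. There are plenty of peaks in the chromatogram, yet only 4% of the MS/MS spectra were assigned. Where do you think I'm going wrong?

I suspect the database first. A predicted secretome excludes transcripts missing their 5′ ends, lectins secreted without signal peptides (such as galectins) and cellular proteins in mucus.

1. Search the existing data against all foot ORFs down to about 50 residues, plus contaminants. A jump in assignments confirms the problem. Use tblastn to check that your lectins are in the assembly, since they might be made in the mantle.

2. Modifications or unexpected cleavage could be hiding peptides. Run open and semi-tryptic searches in FragPipe, looking for urea carbamylation (+43.006 Da). Check for glycan ions at m/z 204.087 and 366.140, and try a glycopeptide search if they're common.

3. The peaks may not be peptides. Mostly singly charged ions or ladders 44 Da apart suggest contaminants, which call for SP3 or S-Trap cleanup.

4. Digestion may be poor, especially if you didn't reduce and alkylate, as many lectins are disulfide-rich. Next time, extract in 5% SDS, treat with 10 mM DTT and then 25 mM iodoacetamide, and digest on an S-Trap with trypsin at about 1:20. Make sure the search's cysteine setting matches your preparation.

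If good spectra remain unassigned, sequence them de novo and match the tags against your assembly and other gastropods.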